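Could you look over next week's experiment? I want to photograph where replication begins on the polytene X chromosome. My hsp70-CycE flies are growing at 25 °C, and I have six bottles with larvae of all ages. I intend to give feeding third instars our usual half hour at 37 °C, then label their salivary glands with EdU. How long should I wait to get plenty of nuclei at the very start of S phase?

Turn the bath down to 35 °C first, keeping the half hour. After 37 °C, no waiting time works well: nuclei straggle into S phase, and by the time all are labeled, the leaders have moved on. The hotter shock probably halts transcription, with cells restarting at different times. After 35 °C, expect entry within a window of roughly 20 minutes.

Also swap the feeding larvae for ones close to pupation. Younger glands are still endocycling, which would obscure the round you induce.

Heat the animals in a moist, ventilated tube, confined below the waterline, then return them to room temperature. Dissect 70 minutes later for the first entrants, or at 90 minutes for essentially all nuclei. Give the glands 7–10 minutes in 4 µM EdU in PBS and fix at once.

Those times apply to SuUR mutants reared at 18 °C, so check yours every ten minutes from 60 to 100, with unheated larvae of the same stage. Take the first time when nearly every nucleus shows an early pattern, with bright puffs and unlabeled compact bands.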